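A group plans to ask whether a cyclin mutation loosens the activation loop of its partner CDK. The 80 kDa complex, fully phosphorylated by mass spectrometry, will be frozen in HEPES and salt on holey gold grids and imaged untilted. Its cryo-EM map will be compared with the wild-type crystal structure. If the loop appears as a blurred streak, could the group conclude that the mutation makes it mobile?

Incomplete phosphorylation could loosen the loop, but mass spectrometry excludes that explanation. The weak point is that blur is being read as motion, in an average whose sharpness also depends on the range of views. Molecules confined to a thin film can nearly all present one face, probably through contact with the air–water surface. Even rigid features then stretch along the line of sight.

Small CDK–cyclin complexes in plain buffer can suffer badly from this, whereas the reference crystal structure never passed through such a film. The comparison could thus exaggerate disorder in the mutant and credit the mutation with an effect of specimen preparation. Streaks running the same way in the rigid helices would be a warning. The loop's appearance alone does not establish mobility.

The group should secure the missing views before collecting in earnest, since tilting recovers only part of them. A lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus can bring a severely biased complex to about 2.3 Å, though it has been little tested. Mix it at 200 µM with 0.4 mg/mL protein on ice, for both mutant and wild type, and retain controls without it. Refine at least 500 movies per condition in 3D, and proceed only with broad coverage and unstreaked cores. Check that no additive density lies beside the loop, and then compare the two maps.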